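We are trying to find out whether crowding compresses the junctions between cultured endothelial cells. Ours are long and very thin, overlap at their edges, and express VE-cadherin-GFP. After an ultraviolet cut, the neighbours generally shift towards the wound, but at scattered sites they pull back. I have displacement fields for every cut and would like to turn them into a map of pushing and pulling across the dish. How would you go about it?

Most people would colour inward cuts as compressed and outward cuts as tensed. In cells this thin, that could partly map where your laser hit nuclei. Nuclei can extend beneath junctions, and in the fly amnioserosa striking one is associated with outward movement amid otherwise inward responses. This correlation may not carry over to endothelium, but your present movies cannot exclude it. Mark the outward sites as unresolved and do the following.

1. Express histone-RFP alongside the cadherin, and make trial cuts to find the width and depth of damage.
2. Acquire a two-colour stack just before each shot. For the map, keep the damage zone clear of all nuclei, including those of adjacent cells.
3. In a separate group, cut junctions that lie over nuclei on purpose.
4. Image again, and have nuclear injury scored by someone unaware of the displacement.
5. Count inward and outward responses among hit and spared cuts.

Build the map from spared cuts alone. If some still pull back, local tension becomes a reasonable interpretation. Before calling the rest compressed, look for bulging in live side views, since leakage or wound contraction could also draw neighbours in.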